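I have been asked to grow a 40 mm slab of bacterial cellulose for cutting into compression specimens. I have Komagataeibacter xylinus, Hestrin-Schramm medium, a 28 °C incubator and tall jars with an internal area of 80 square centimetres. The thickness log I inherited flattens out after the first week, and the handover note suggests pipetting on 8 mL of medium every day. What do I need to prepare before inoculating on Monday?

Thickness builds at the upper surface, so feeding there makes sense. But 8 mL is a 1 mm layer, enough to submerge an increasingly heavy floating pellicle and start another. I would end up with loose sheets.

I'll fix stainless steel mesh level with the starting meniscus, let the first pellicle grow into it, and only then begin feeding, leaving the mesh in place. I need openings near 1 mm. Cellulose won't attach at about 0.2 mm, and at 2 mm I'd lose more when peeling it off.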